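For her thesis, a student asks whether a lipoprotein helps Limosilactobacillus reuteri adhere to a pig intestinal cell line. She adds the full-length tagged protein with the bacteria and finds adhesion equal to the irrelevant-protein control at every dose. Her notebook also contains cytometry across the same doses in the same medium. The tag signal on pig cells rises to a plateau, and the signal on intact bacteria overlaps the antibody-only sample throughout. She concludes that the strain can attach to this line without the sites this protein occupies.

**1. What is the usual way to read this assay, and when does it fail?**

One expects an added adhesin to occupy host sites and reduce adhesion, so no reduction suggests those sites are dispensable. This fails if the protein also binds bacteria and links them to the cells, which can conceal or reverse inhibition. One then competes with a shortened version shown to bind only host cells, keeping the full-length version for comparison.

**2. Does she need a shortened version?**

She does not. Her bacteria show no tag signal above background, so the protein has no hold on them with which to form a link. The plateau on pig cells also shows that her dose was sufficient. Her straightforward reading stands.

**3. What should she report and do next?**

She should calculate R, the treated count per cell divided by the control count, and report 100 × (1 − R), which here is about zero percent inhibition. Other adhesins probably suffice on this line. The protein could still matter elsewhere, so she should test the same preparation on another cell line.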